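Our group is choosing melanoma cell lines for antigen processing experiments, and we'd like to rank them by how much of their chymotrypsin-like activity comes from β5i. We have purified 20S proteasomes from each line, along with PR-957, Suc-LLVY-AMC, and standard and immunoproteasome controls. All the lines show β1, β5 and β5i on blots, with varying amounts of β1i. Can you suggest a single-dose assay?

Most people would start with the minimum dose that knocks out immunoproteasome. That could misrank your lines, because any β1–β2–β5i particles require more inhibitor, and whatever escapes looks like constitutive β5. Lines rich in them would score falsely low. Make purified β1–β2–β5i your calibrator instead. Titrate it with both controls from 10 nM to 10 µM, matching enzyme concentration and pre-incubation. Rank lines by fractional activity lost where it is fully blocked and standard proteasome is spared. This sensitivity gap has little published support, so confirm it in those curves.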